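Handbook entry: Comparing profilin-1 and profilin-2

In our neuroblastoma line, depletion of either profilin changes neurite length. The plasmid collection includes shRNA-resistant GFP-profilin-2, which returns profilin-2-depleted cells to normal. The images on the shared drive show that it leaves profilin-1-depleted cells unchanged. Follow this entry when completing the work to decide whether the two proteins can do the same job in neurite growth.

1. Repeat the failed rescue with resistant, untagged profilin-2, using unfused GFP as the marker. A fusion can pass self-rescue while being too impaired to replace its paralog.
2. Include both knockdowns, empty vector, untagged profilin-1 and undepleted cells, because these define failure and recovery.
3. Run the fusion in parallel and immunoblot, since unequal expression can mimic a tag effect.
4. Let the untagged result decide. Recovery shows substitution at that dose. Claim a distinct function only if adequately expressed profilin-2 rescues itself but fails where profilin-1 works.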